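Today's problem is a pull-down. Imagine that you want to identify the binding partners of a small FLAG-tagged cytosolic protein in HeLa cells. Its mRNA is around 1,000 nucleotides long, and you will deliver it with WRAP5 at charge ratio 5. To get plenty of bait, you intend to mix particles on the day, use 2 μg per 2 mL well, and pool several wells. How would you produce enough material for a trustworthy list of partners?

Your partner list depends on the condition of the cells. That dose of fresh particles releases about 20% or more of their lactate dehydrogenase, or LDH, and 20% is the line for toxicity. If one cytosolic protein is escaping, your bait and its partners may be too. So your first choice is fresh 1 μg, which is nontoxic, with more wells pooled if necessary.

What if you need more bait per well? Particles stored mixed at 4 °C for 30 or 90 days cause very little leakage at 2 μg and still express. They aren't proven to yield more than the lower dose, so here is how you decide.

Take 3 nmol of WRAP5, or 6.3 μg, per microgram of mRNA. Dilute the two to equal volumes in 5% glucose and pipette the mRNA into the peptide, to a final 10 μg of mRNA per mL. Wait 30 minutes, then store it at 4 °C for 30 days. Set aside unmixed mRNA at −80 °C and peptide at 4 °C.

The day before the test, seed 220,000 cells per well in a six-well plate. On the day, use your reserved stocks to make fresh particles at 10 and 5 μg/mL, giving the 2 and 1 μg doses. Add 200 μL of each preparation to its own well containing 1,600 μL of serum-free DMEM. Keep serum out for four hours, since it lowers expression during uptake. Then add 200 μL of fetal bovine serum.

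Twenty hours later, measure LDH and run all three samples on one FLAG blot. Include an untreated well and one lysed with 0.1% Triton. Percent toxicity is 100 × (treated − untreated) ÷ (lysed − untreated).

If fresh 2 μg turns out nontoxic, skip the aging. If it is toxic, take the aged particles provided that they are nontoxic and give more bait than fresh 1 μg in two batches. If they fail, or you can't run the comparison, do your pull-down from pooled wells given fresh 1 μg.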